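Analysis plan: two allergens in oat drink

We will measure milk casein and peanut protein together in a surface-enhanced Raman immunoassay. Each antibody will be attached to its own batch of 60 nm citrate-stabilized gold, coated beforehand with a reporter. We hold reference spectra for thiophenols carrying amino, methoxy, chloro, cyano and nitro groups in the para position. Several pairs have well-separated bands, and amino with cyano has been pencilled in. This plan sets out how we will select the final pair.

A choice made from the spectra alone would approve the amino reporter, which is likely to precipitate its gold before any antibody is added. Citrate gold stays dispersed through negative charge, and thiols weaken that charge as they displace citrate. Electron-withdrawing substituents limit the loss, whereas strong donors cause aggregation even though they are polar.

We will therefore begin by ranking the candidates by the Hammett constant σp: nitro (0.78), cyano (0.66), chloro (0.23), methoxy (−0.27) and amino (−0.66). The last two fall below the approximate failure boundary of −0.2 and will be dropped.

We will then take the highest-ranked pair with distinguishable bands. This gives nitro at 1336 cm⁻¹ for casein and cyano at 2225 cm⁻¹ for peanut.

Each batch will be coated freshly. We will buffer 1 mL of colloid, containing 2.6 × 10¹⁰ particles, to 2 mM borate at pH 8.5 and add 2 µL of 2 mM reporter in acetonitrile. Dithiobis(succinimidyl propionate) will be included for covalent antibody attachment. After vortexing and five minutes of rotation at room temperature, we will centrifuge for ten minutes at about 5,500 rpm, adjusted for our rotor, and resuspend in 1 mL of 2 mM borate.

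Acceptance will be decided after resuspension, since a marginal coating may fail only when spun. A batch must be red, with absorbance near 539 nm matching an identically handled uncoated control. Violet colour or black sediment means rejection. We will prefer zeta potentials closest to the uncoated value of about −50 mV. Sizing alone will not qualify a batch because it misses settled aggregates, and electron microscopy will not decide the matter because drying creates aggregates.

The boundary rests on limited evidence and may move with dose, pH or particle size, so any such change will require these checks again.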